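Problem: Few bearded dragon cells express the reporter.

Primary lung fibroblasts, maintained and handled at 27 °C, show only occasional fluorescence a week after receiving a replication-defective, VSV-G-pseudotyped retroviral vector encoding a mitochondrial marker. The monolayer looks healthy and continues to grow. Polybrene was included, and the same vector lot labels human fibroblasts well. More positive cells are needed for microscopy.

Try infecting at 37 °C for 12–20 hours, then replace the inoculum with fresh medium and return the culture to 27 °C. A temperature that suits reptile cells can be too cool for a mammalian vector, so address this before increasing vector or polybrene. Heat tolerance is not established for these cells. First compare equal doses at 27, 30 and 37 °C alongside vector-free wells, judging by the number of fluorescent cells that keep multiplying. If warmth causes damage, shorten it or use 30 °C. Do not maintain the culture at 37 °C.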